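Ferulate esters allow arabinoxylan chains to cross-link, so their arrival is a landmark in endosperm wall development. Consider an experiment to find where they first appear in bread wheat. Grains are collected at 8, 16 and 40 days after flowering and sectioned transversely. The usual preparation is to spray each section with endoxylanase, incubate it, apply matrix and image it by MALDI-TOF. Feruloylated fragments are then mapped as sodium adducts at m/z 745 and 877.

Add acetylxylan esterase to the xylanase spray, preferably at all three ages. Young wheat arabinoxylan is heavily acetylated, so xylanase alone releases abundant acetylated fragments at m/z 743 and 875. Their M+2 isotopes, about a tenth as intense, bury the faint ferulate peaks, and the image may mostly show acetylation. Choose an esterase, such as a CE6 enzyme, that leaves a feruloylated standard intact. Alkali is unsuitable because it also removes ferulate. Accept a map once 743 and 875 have vanished while 745 and 877 persist.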